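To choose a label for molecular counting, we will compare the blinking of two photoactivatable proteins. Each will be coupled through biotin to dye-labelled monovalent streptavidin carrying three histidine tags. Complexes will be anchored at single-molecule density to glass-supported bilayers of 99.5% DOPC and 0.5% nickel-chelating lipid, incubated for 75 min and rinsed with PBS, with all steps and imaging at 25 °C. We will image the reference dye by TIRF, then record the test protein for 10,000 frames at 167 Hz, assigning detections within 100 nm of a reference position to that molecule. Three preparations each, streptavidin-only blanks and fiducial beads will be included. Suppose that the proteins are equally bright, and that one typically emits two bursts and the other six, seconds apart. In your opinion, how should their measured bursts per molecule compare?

I need each molecule to stay within 100 nm of its reference position for a recording lasting about 60 seconds, so I will check what each component does. Biotin binding is effectively permanent on that timescale, and monovalent streptavidin prevents several test proteins from sharing an anchor. Three histidine tags should hold well through the incubation and PBS rinse. Nickel can quench nearby fluorophores, and the reference dye could accept energy or bleed through, but the protein's spacing from the surface and the blanks make these secondary concerns. The fiducials correct stage drift, although they say nothing about motion within the membrane.

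That leaves the lipid. DOPC melts at around minus 20 °C, so at 25 °C it is fluid, and the thin water layer over the glass lets it remain mobile. The tags bind lipids that are themselves diffusing. Holding three of them slows the complex without fixing it in place, and neither incubation nor rinsing changes that.

How slow would it have to be? Staying within 100 nm for a minute requires a diffusion coefficient below roughly 0.00004 µm²/s. I would expect something of the order of 1 µm²/s, giving displacements of roughly 150 nm in one frame, 2 µm in a second and 15 µm over the recording. Even a hundredfold slowing would not rescue the assignment. Molecules will generally have left their reference positions before they first activate, and later bursts will appear somewhere else again.

I therefore expect the measured counts not to reproduce two versus six. Most reference positions will collect no bursts, and those with any will usually have one chance encounter, making the proteins look misleadingly alike. A few molecules stuck at defects might show the true difference. I would replace DOPC with a gel-phase lipid such as DPPC, form the bilayer above its transition temperature, cool it to 25 °C, and confirm that reference spots stay put for a full minute before comparing labels.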